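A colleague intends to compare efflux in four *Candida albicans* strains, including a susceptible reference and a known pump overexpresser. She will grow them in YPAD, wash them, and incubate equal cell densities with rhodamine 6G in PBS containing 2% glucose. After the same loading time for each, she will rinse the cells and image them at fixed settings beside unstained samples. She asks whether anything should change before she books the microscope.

The dye here is rhodamine 6G, and PBS with glucose is where it distinguishes susceptible from high-efflux cells. This buffer causes trouble when borrowed for a coumarin-tagged azole, which at 1 µM leaves even susceptible *C. albicans* dark and should be loaded in YPAD. Making that switch with rhodamine would leave both of her controls unlabeled. Her timing and settings are matched, and the susceptible reference will show that loading worked before she interprets any dim strain. She should book the microscope and run the assay as written.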